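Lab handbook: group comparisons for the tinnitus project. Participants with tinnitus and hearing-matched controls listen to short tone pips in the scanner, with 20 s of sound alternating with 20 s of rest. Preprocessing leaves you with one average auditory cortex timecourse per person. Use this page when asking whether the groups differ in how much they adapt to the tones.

A quick early-versus-late comparison can mistake a weaker undershoot for weaker adaptation.

1. Calculate percent change from −4 to 0 s, verifying recovery, because a lingering dip distorts the baseline.
2. Average 4–6 s, since this peak largely escapes undershoot.
3. Average 12–20 s, where earlier pips' undershoots have piled up and lowered the plateau.
4. Average 26–30 s, because this offset exposes the undershoot.
5. Compare all three between groups, then retest plateaus in offset-matched subgroups. Adaptation becomes a stronger explanation if the gap survives with similar peaks and offsets.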